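When you make amplified enzymatic methyl-seq (EM-seq) libraries from small amounts of multi-kilobase DNA, denaturing in about 67% formamide at 80 °C gives more library than the standard 20% at 85 °C. The standard condition still produces a library, so it is easy to blame poor yield on scarce input and overlook denaturation.

APOBEC, the enzyme that deaminates unprotected cytosines, still works when the extra formamide is carried over, and the methylation values agree well with short-read EM-seq. For long fragments, denature as follows.

1. After TET2 oxidation and bead cleanup, elute the DNA in 6.6 µL of elution buffer.
2. Add 13.4 µL of formamide.
3. Heat at 80 °C for 10 minutes, then chill immediately.
4. Add the APOBEC reagents without a cleanup. A 100 µL reaction dilutes the formamide to about 13%.

Libraries made this way also give broader CpG coverage, longer reads and, especially at low input, fewer duplicates, with slightly lower sequencing output. Denaturation may not account for all of these differences, so higher library yield is the firmest benefit.

Formamide lowers DNA's melting temperature. One untested explanation for the gain is that milder heating breaks fewer long strands. Alternatively, the extra formamide may keep strands better separated, so more come through deamination and cleanup as usable templates. The recipe is the same either way.

The recipe is established for NEBNext EM-seq chemistry with about 1–50 ng of human cell-line DNA and reads of roughly 5 kb. It also works on fresh frozen tissue, but formalin-fixed tissue gives libraries of only about 1 kb.

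If you use different enzyme reagents, a smaller deamination volume, under 1 ng, or fragments well above 10 kb, compare both conditions in triplicate. Add a similarly sized unmethylated spike-in before adapter ligation, split after oxidation, and use identical cleanups and equal, non-saturating PCR cycles. Adopt 67% formamide if it gives more long library and sequencing shows near-complete spike-in conversion. This shows the benefit, not its cause. Otherwise, keep the standard condition if it performs well. If both perform poorly, check DNA quality, bead losses and enzyme activity.

Keep standard denaturation for short-read EM-seq, including cell-free or badly fragmented DNA. Choose native nanopore sequencing if you have plenty of intact DNA and need reads above 10 kb. When DNA is long but scarce, use 67% formamide at 80 °C.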